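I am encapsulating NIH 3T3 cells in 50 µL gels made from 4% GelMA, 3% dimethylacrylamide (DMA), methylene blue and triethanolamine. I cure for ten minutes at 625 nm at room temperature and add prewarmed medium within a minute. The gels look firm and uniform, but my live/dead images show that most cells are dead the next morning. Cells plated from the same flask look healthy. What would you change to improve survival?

Losses like these can arise because a gel becomes firm long before its monomer is used up. Most of your DMA may still be free when the warm medium arrives, and its toxicity climbs steeply with temperature. Keeping cells cold until it has diffused out matters more than speed.

1. Reduce DMA to 2% or less. Chill the moulds and medium.
2. Dissolve the GelMA warm, cool it until it is just pipettable, add freshly harvested cells and cast promptly.
3. Cure at 4 °C, starting with ten minutes at about 44 mW/cm². Verify that a blank gel stays intact for an hour at 37 °C.
4. Wash twice at 4 °C, allowing ten minutes and 3 mL per gel each time.
5. Transfer to fresh medium, and only now to the incubator.

Standardise the time spent chilling and check the modulus. Your recipe may change little, but more concentrated GelMA can stiffen.

Stain on days 0, 1 and 7 beside bench-cured controls. Roughly a third of the cells may still be dead on day one, so judge success by recovery and spreading over the week.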